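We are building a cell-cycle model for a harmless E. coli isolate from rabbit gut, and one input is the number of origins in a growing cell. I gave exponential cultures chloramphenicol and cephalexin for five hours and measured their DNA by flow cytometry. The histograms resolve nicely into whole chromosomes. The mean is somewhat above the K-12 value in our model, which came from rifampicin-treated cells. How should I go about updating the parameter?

Leave it unchanged for now, because the drugs alone could explain the difference. Both cut off synthesis of the initiator DnaA, but initiation persists longer under chloramphenicol, despite its rapid block of translation. Cells about to initiate double their origins and then finish those copies. Neither good resolution nor a five-hour wait protects you. If division was blocked and replication finished, you have an upper limit, possibly around a quarter too high.

Measure both strains again in the same medium. Add rifampicin at 300 µg/ml together with cephalexin at 36 µg/ml, and allow about four hours. Since the isolate is new to this treatment, confirm that division stops and keep sampling until its histogram settles into discrete peaks. Multiply each chromosome number by its fraction of cells and add the products. That sum is your parameter.

Reports of the drug difference are mixed, and your isolate may behave differently from laboratory strains. To find out, treat a parallel portion of each culture with chloramphenicol at 200 µg/ml plus cephalexin, and divide its mean by the rifampicin mean.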